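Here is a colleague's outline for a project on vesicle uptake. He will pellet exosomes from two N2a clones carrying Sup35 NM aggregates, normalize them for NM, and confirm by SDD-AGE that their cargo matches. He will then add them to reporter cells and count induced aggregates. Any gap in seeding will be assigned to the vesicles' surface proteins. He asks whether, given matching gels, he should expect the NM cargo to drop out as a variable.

An SDD-AGE pattern comes from the assemblies that withstand SDS, so a match speaks only for those. He should expect that the cargo could still differ. Such preparations can look markedly different after cross-linking, one favoring monomer and small oligomers and the other larger multimers. A seeding gap therefore could not be assigned to surface proteins on this evidence.

He should first add 5 µL of 0.015% glutaraldehyde to 10 µL of each NM-matched preparation, ahead of any detergent, for 0.005% final. After 15 minutes at 37°C, he should quench with 1 µL of 1 M Tris-HCl, pH 8, and run SDS-PAGE and a blot. Soluble-only exosomes belong on that gel, as they yield a smear that their lysate lacks.

Unequal cross-linking or packing might contribute to a difference. He should retest with total protein evened out by NM-free vesicles, at that dose and two flanking doses, and with aliquots sonicated before cross-linking.

He should measure seeding with unsonicated exosomes, and keep cargo assembly among the candidate explanations if the ladders stay different.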